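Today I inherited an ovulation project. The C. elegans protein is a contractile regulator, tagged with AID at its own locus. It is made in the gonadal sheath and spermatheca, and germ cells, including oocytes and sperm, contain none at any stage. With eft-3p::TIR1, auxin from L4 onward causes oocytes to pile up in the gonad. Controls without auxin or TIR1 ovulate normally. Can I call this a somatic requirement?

Yes, I can. The driver becomes a problem when germ cells also contain the target, because eft-3p::TIR1 can deplete it there too. Reports on this are mixed, so for such a protein I would check germline levels and compare germline-only with single-tissue somatic depletion. This regulator is never in germ cells, which leaves nothing there to degrade. I will confirm its loss from the sheath and spermatheca, score ovulation against the existing controls, and report that it acts in the soma.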